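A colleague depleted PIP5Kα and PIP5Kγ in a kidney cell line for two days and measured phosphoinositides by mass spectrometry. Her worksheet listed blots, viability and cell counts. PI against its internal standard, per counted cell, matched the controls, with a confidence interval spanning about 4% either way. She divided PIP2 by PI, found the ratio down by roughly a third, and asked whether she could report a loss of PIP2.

Report the loss, and keep PI as the denominator. The ratio misleads when a treatment changes PI per cell, as combined PIP5K knockdown can do even in viable cells. A fall in PI then hides PIP2 loss and makes PIP seem to accumulate. Her worksheet, however, confines any PI shift to a few percent, far too little to alter a drop of a third. Another normalizer would probably just add noise. She should present the treated PIP2/PI ratio divided by the control ratio, with its confidence interval, as planned.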